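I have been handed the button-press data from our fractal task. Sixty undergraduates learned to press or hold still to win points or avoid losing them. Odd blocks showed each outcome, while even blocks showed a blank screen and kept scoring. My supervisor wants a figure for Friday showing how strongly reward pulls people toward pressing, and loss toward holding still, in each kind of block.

These numbers come from cues that keep their value while actions lose their visible consequences. I should therefore expect more Pavlovian bias in blank-screen blocks, perhaps 40% more, as pressing drops mainly for loss cues. Overall accuracy may still improve, so it would mislead me. The evidence is thin, so I'll check by scoring each block type's accuracies as (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) and plotting all four conditions. Lower perceived control could explain an increase, but so could caution if go-to-win stays near ceiling. My caption will allow both.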